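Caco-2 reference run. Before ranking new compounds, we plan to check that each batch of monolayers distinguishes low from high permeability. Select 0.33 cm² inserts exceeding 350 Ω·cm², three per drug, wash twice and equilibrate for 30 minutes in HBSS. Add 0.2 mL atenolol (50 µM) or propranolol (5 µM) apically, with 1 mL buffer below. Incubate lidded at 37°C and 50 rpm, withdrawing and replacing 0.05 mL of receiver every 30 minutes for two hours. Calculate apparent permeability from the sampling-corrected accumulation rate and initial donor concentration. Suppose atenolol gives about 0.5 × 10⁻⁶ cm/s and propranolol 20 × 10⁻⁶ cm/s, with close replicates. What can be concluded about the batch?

I first want to see how much drug these numbers imply has moved, because using the initial donor concentration assumes that the gradient stays nearly constant. For propranolol, 20 × 10⁻⁶ cm/s multiplied by 0.33 cm² and 7,200 seconds gives about 0.048 mL cleared from a 0.2 mL donor. That is roughly 24% of the dose, beyond the usual 10% guideline. The receiver reaches only about 5% of the starting donor concentration, so donor depletion matters more than back-diffusion.

Would that change my reading? Allowing for the falling gradient gives a rough permeability of 23 to 24 × 10⁻⁶ cm/s, so the reported value is about 15% low. Retention in cells or on plastic, and the unstirred layer at 50 rpm, could lower the measured value too. All of these narrow the apparent separation, so they cannot have manufactured a fortyfold difference.

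Next I ask whether leaky monolayers could be producing the high propranolol flux. A leak would pass atenolol as well, yet only about 0.6% of that dose crosses in two hours. Its permeability is in the usual range for intact Caco-2 monolayers and agrees with the resistance screen, which tells me the barrier survived washing, shaking and sampling.

I would conclude that the batch passes. The inserts meeting the resistance criterion have a tight barrier and clearly distinguish low from high passive permeability, with about a fortyfold window and plausible values for both references. I would go ahead with ranking new compounds, using earlier time points or a depletion correction where precise values for the fastest ones matter.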